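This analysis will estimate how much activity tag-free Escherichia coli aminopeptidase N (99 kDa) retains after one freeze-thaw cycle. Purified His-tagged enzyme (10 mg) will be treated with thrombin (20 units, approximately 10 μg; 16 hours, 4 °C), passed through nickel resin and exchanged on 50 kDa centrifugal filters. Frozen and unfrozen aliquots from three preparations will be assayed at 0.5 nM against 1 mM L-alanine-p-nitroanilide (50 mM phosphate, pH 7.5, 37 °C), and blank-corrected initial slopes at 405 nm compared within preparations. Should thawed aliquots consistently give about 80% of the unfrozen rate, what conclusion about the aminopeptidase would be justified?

If the 80% figure were misleading despite clean blanks, the cause would have to travel with the enzyme, where a substrate blank cannot see it. Thrombin is one candidate, since nickel resin will not reliably capture it and a 50 kDa filter may retain some of this roughly 37 kDa protease. However, even complete carryover gives only about one thrombin per 370 aminopeptidase molecules, or 1.4 pM in the assay. To account for a fifth of the rate, each would have to work roughly 90 times faster than the aminopeptidase and then be destroyed by freezing. Thrombin prefers to cleave after arginine within peptides and has essentially no activity on alanine-p-nitroanilide, so this explanation fails.

The other candidate is the unfrozen reference. If it decayed while waiting, retention would be overstated: a 10% loss would make a true 72% appear as 80%. That much decay is unlikely for concentrated enzyme held cold for a few hours, although it could matter over prolonged storage. Losses during the earlier digestion and filtration are shared by both aliquots and cancel in the ratio.

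The justified conclusion is therefore that the tag-free aminopeptidase retains about 80% of its activity towards this substrate after one freeze-thaw cycle, under the buffer, protein concentration and freezing conditions used. The roughly 20% loss belongs to the aminopeptidase, although the assay does not distinguish fewer active molecules from a partial impairment of all of them.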